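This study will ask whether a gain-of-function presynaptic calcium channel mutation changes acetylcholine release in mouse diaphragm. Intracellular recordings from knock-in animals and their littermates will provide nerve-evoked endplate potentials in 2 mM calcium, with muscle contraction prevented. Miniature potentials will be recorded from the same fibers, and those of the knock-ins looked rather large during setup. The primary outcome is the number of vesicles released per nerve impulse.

Quantal size will be measured from evoked responses. At hyperexcitable synapses, miniatures can remain enlarged despite tetrodotoxin or calcium removal, probably through multivesicular release, and dividing by them would understate release. That evidence is indirect and comes from flies, so we will test whether it applies here.

After recording the mean evoked amplitude V, we will reduce calcium independently for each genotype until about 80% of stimuli fail. A shared concentration could leave mutants releasing several vesicles at once. Without tetrodotoxin, we will stimulate well above threshold until about 100 responses occur at the expected latency. The center of the first histogram peak above the failures will define q.

The outcome will be m = V/[q(1 − V/D)], where D is reversal potential minus resting potential. Resting potential and input resistance must be comparable between solutions.

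We will confirm that further calcium reduction leaves the peak in place and that the low-calcium mean, including zeros, divided by ln(trials/failures) approximates q. If miniatures match the peak, we will use the conventional ratio.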